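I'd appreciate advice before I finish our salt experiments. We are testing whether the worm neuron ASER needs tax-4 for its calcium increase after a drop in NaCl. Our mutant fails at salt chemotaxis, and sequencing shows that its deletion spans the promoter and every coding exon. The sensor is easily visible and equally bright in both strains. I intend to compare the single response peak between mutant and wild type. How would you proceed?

The standard comparison of one mutant with wild type can fail when a promoter lesion disrupts behavior yet leaves gene function in the neuron. Your deletion also removes every coding exon, so it is already a null, and you can go ahead. Interleave 10–20 animals per genotype over several days at identical settings, including mock buffer switches. Compare peak fractional changes from the pre-step baseline, checking that a normal response would exceed the mutant recordings' noise. A lost peak supports a requirement for TAX-4, and a surviving response suggests another pathway.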